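Anyone preparing tissue for RNA sequencing would assume that digesting it on ice gives an undisturbed baseline. Yet I read that chilled cells still switch on heat shock genes as they are separated. Comparing warm digests with cold ones therefore hides whatever both provoke.

Something similar happens when drugs are used to stall ribosomes and hold their partners in place. A long, strong dose can reduce the association being measured, probably because the cell reacts by shutting down the start of translation. In both cases, preparation alters what was meant to be the normal state.

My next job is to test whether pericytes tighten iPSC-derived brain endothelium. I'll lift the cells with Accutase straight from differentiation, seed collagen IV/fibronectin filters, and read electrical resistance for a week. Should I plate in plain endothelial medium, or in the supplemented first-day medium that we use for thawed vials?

My baseline, too, is handled just before I call it normal, and living cells react to handling. Replating is my digestion or drug treatment, and the monoculture is my sample on ice. If it underperforms, anything that helps it recover will seem to improve on normal.

The reading can't tell me how much, but for these cells plain plating can halve resistance, and pericytes restore the loss. I could report a doubling that was only repair.

So I'll take the second medium, because its supplement is the ROCK inhibitor Y-27632, which helps fresh cells attach and spread as well as thawed ones. I'll resuspend one pool with 10 µM, seed every filter from it, and change both compartments to drug-free medium at 24 hours. Only then will any inserts go over pericytes.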